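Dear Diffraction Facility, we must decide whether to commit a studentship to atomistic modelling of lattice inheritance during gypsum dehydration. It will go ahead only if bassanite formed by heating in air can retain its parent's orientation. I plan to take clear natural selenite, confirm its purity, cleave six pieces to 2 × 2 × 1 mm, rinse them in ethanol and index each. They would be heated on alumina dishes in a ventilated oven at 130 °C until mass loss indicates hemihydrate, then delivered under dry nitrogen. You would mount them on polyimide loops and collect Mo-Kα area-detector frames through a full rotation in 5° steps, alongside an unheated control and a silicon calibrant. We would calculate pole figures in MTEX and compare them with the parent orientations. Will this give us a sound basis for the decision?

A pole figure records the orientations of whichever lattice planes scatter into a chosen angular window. With penetrating Mo radiation, most of those planes lie inside the piece. Does the interior of a 2 × 2 × 1 mm crystal dehydrate in a way that could preserve orientation? Where water escapes readily, the lattice can rearrange as a solid. Where it is trapped, gypsum may dissolve and bassanite grow afresh in any direction.

Principles do not say which wins at this size, but a small amount of experimental evidence suggests an answer. Millimetre pieces give essentially random bulk bassanite across 100–150 °C, even with ventilation, whereas grains reduced to micrometre size before heating can stay oriented. Trapped water is the likely cause, though unproven. The crossover size is unknown, and small grains may behave differently in sealed or humid conditions. Since you are asking whether inheritance can occur at all, your plan risks a false rejection.

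Add selenite ground through a 35 µm sieve and then heated in an open dish for one hour at 130 °C. Examine several grains by brief electron diffraction, and let the studentship rest on whether these porous grains give single-crystal bassanite patterns.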